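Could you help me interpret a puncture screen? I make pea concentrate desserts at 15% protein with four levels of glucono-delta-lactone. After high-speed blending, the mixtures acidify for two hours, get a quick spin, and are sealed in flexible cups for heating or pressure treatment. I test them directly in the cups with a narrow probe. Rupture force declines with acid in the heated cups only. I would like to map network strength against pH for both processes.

Unmould spare cups from every treatment, photograph their cut faces, and measure storage modulus (G′) on matching discs before drawing that map. Use a roughened plate at 1 rad/s, within the linear range established by a strain sweep.

Your mixtures may have gelled weakly while acidifying, holding blender air through the spin. Heat coarsens such bubbles, while pressure makes them smaller. A puncture probe, like a compression platen, breaks a gel more easily near cavities, whereas G′ is generally less sensitive to them.

Where rupture force falls but G′ holds and cavities enlarge, flag the point as probably affected by defects. Where both fall and the interior is solid, a weaker network is plausible. Where both rise, reinforcement is supported, although you should weigh expelled liquid because concentration also adds firmness. Base your map on G′, with rupture force alongside.

If cavities differ, try degassing first and stirring in the acidulant gently. That control is unproven, and coarse aggregates may matter too, so check whether cavities decrease and force recovers.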